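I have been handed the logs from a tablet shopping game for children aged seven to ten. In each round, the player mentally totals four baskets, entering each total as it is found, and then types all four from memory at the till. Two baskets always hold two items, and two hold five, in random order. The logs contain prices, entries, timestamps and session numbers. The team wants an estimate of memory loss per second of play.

I could regress recall on seconds until checkout, but which totals wait longest? At any given position, a small basket leaves more big baskets to come. Big baskets are multi-step sums, whose answers children recall less well even though the clock starts only afterward. The more memorable totals therefore get the longer waits, and a simple slope could miss real forgetting.

I will score till entries against the totals the child first typed, and compare waits within the same position and basket size, dropping unmatched contrasts. My model will be logit(recall) = child intercept + categorical position + session + b × own basket is big + d × seconds spent on later baskets. Then I will remove b. If d rises toward or past zero, basket size was probably concealing the loss. I need to estimate b from these logs and check positions and sessions before pooling.

I will also ask the developers to draw each basket's size independently, so that earlier, current and later sizes become separable. My rate will be in log odds per second and will include interference as well as time.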